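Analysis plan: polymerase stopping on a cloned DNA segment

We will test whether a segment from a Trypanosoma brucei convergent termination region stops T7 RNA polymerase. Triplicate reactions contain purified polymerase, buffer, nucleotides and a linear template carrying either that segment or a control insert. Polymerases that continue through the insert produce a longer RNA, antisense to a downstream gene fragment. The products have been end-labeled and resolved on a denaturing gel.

Ordinary band quantification is sufficient. In RNA from trypanosome cells, termination comparisons call for both poly(A)-selected and rRNA-depleted libraries, because depletion's high antisense background can conceal local peaks while selection misses broad increases. These reactions contain only purified components, so there is no cellular background, and no selection step discards products.

We will subtract lane background and calculate readthrough as full-length signal divided by the sum of full-length and stopped signals. End labeling makes length correction unnecessary. We will then compare the inserts across replicates, limiting conclusions to this polymerase.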